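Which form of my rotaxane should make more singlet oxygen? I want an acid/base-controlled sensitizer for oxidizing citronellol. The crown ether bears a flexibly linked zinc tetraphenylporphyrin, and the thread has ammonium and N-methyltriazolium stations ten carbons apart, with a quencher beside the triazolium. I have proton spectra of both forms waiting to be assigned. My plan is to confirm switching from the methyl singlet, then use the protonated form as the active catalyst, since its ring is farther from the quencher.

That plan could swap your on and off states and make you reject a successful switch. It assumes an extended thread, but ten carbons do not guarantee separation. Electrostatics and π-stacking probably fold the protonated dication, bringing the porphyrin near the vacant triazolium and the quencher. Deprotonation puts the crown on the triazolium and loosens this fold. Your deprotonated form may therefore be the better sensitizer, although with a very short spacer both forms could stay quenched.

Begin by sketching what the porphyrin can reach in each form. Predict that N–CH₃ will move about 0.6 ppm downfield with base, opposite to a plain shuttle, because it loses porphyrin shielding.

Next, assign the ring position from other protons. The triazolium C–H should move about 1.5 ppm downfield, its neighboring CH₂ about 0.7 ppm downfield, and the CH₂ groups beside the ammonium about 1.2 ppm upfield.

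Then switch an analogue lacking the porphyrin, whose methyl should move upfield. In your own compound, changes of 0.1–0.4 ppm far from both stations would further suggest folding.

Since quenching depends on geometry, run repeated conformer searches on both forms, for example with CREST and GFN-xTB. Retain closed, half-open and open structures, sorted by solvent-accessible surface area and contacts at zinc. Rank them by G = E(gas, DFT) + G(thermal) + ΔG(solvation), as the last two terms can change the order. Weight them by exp(−ΔG/RT), check that the populated structures explain your shifts, and inspect their distances from porphyrin to quencher.

Finally, measure the singlet oxygen yield of both forms before calling either one active. Support for the mechanism comes mostly from implicit-solvent calculations on a narrow family of compounds, so the inversion needs confirming in yours.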